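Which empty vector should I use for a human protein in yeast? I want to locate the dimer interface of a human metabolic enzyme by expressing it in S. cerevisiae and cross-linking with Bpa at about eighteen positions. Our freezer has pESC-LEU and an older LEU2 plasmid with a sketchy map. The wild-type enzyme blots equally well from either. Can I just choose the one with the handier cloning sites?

First inactivate the leucine tRNA gene in pESC-LEU, which starts 463 nucleotides before LEU2's start codon. It is reported to reduce Bpa incorporation severely, and wild-type blots cannot reveal that. Cut with HpaI and SfoI after excluding other sites, religate the purified backbone, sequence the junction and confirm growth without leucine. Only then make your mutants.

Sequence upstream of LEU2 in the older plasmid too, since it needs repair only if that gene is present. The evidence is qualitative and covers only pESC-LEU, so compare one amber construct before and after repair.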